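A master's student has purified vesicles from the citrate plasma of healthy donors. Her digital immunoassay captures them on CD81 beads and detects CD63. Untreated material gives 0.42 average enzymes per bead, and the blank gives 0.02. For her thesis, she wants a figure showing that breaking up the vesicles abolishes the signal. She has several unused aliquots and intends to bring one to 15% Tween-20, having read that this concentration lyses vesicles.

**1. What is her planned treatment likely to do?**

It may raise the signal two- to threefold. The assay requires only that CD81 and CD63 sit on the same object, whether or not that object is intact. Tween-20 probably turns one vesicle into several countable fragments, although this explanation is inferred and has not been seen directly.

**2. What should she do for the figure?**

She should sonicate a chilled aliquot for about 20 minutes with no detergent, aiming for pieces that seldom contain both proteins. After assaying the same input as before, alongside untreated material and a blank, she calculates (treated − blank)/(untreated − blank). If the treated aliquot were to read 0.04, the share remaining would be 0.02/0.40, or 5%.

**3. How can she tell that the control works in her hands?**

The recommended time has little replication behind it, so she should test 0, 5, 10, 20 and 30 minutes and take the shortest treatment that settles near the blank. Ideally, she should also measure each protein individually to rule out epitope damage.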